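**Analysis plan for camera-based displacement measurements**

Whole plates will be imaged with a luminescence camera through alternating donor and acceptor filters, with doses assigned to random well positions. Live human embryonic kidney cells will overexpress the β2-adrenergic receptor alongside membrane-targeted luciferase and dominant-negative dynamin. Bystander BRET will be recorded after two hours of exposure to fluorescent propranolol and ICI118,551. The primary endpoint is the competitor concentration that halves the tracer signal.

All plates will be held on ice during binding. At room temperature, low ICI118,551 doses elevate BRET in these cells despite the internalization block, which invalidates a simple competition fit whatever detector collects the light. Chilling restores the regular curve.

Each well's acceptor-to-donor intensity ratio will be corrected by subtracting the tracer-free ratio, then expressed as a percentage of the corrected tracer-only ratio. Since cooling changes affinity and binding rates, the endpoint will be reported as the one-site IC50 after two hours on ice.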